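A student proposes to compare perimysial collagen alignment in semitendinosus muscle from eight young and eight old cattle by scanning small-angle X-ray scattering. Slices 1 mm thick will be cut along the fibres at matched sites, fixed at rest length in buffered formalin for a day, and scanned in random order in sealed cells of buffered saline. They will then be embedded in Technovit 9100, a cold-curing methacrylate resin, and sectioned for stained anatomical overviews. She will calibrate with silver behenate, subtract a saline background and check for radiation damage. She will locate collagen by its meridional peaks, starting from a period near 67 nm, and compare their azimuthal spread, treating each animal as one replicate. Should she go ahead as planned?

The step most likely to alter the collagen is the resin embedding. Dehydration and methacrylate infiltration can shrink tissue, shorten the axial period and change the electron density contrast that produces the meridional peaks. A search near 67 nm could then miss collagen that is present. But she embeds only after scanning, and uses those sections only as anatomical overviews, so none of this can reach the scattering data.

Formalin does come before the scan. It cross-links proteins and can shift the period and peak intensities slightly, perhaps differently in young and old collagen, which already differ in their natural cross-links. However, 67 nm is only her starting value, and her outcome is the spread of intensity around the ring, which a small radial shift leaves essentially unchanged. Fixation could matter more if the slices shortened, because perimysial fibre angles depend on muscle length. Fixing at rest length addresses that.

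The saline scatters and absorbs X-rays, but a millimetre of wet tissue is a reasonable path length, and she subtracts the background. The sealed cells prevent drying during the scan. Irradiated water also generates radicals, which her damage check covers.

Muscle contributes its own reflections, and I know from its structure that a myosin reflection near 21.5 nm lies close to collagen's third order. She is identifying collagen by a series of peaks, though, and scanning lets her distinguish perimysial seams from the fibre bundles between them. One overlap is unlikely to mislead her.

Finally, the slice superimposes collagen layers along the beam, so the azimuthal spread is a projected measure that includes crimp and the crossed arrangement of the perimysium. With equal thickness, matched sites and the same cutting direction, it remains a fair measure of alignment in both groups. Random order protects against instrument drift, and using animals as replicates avoids inflating the sample with pixels.

Eight animals per group may miss a subtle difference, but I am confident that the comparison is sound. Yes, she should go ahead as planned.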